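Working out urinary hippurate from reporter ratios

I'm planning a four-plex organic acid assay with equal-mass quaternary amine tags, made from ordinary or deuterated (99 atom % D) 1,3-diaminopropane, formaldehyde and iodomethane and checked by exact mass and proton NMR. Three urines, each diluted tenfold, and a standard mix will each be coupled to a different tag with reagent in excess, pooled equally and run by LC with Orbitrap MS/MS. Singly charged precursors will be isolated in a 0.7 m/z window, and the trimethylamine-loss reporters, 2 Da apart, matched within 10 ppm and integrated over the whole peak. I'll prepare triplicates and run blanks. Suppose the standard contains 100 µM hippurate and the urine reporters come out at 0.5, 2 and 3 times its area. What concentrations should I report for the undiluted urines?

With 99 atom % deuterium, a few percent of each tag will carry one hydrogen in place of deuterium, which raises the question of signal crossing between channels. Those molecules are 1 Da light, however, so the 0.7 m/z window excludes them, and the reporters are 2 Da apart anyway. An unrelated urine fragment would have to co-elute, share the precursor window and match within 10 ppm, which is unlikely to matter for an acid as abundant as hippurate.

The ratios therefore give 50, 200 and 300 µM in the diluted samples. Multiplying by ten, report **0.5, 2.0 and 3.0 mM** hippurate for the undiluted urines.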